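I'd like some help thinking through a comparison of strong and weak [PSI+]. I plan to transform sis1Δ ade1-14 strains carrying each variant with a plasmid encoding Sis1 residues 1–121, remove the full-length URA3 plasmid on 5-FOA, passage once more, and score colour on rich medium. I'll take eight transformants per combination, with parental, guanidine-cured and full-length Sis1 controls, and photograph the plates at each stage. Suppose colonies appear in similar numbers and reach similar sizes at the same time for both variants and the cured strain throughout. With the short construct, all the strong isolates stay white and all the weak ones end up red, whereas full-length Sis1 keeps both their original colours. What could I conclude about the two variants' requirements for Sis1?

The main alternative to consider is selection. [PSI+] can burden cells with impaired Sis1, so occasional prion-free cells could take over and resemble a propagation failure. To turn all eight weak isolates red over so few passages, though, they would need a substantial growth advantage. That should show up as fewer, smaller or later colonies, especially on 5-FOA. You see none of those relative to the cured strain, and the strong variant, which would usually impose the greater burden, grows well and stays white. Selection is therefore an unlikely explanation.

Colour is also indirect, so the short construct might conceivably mask a weak prion without eliminating it. That would require suppression to fall to the cured level in every isolate, making loss the simpler reading. Restoring full-length Sis1 and seeing the cells remain red would confirm it. Your full-length shuffle already shows that the procedure itself does not cure the weak variant.

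You could conclude that these two variants have different Sis1 requirements. Residues 1–121, comprising the J domain and G/F region, suffice for viability and maintenance of this strong variant, but cannot maintain this weak one. The weak variant needs something that full-length Sis1 supplies, either a function of the remaining sequence or simply more total Sis1 activity. Your experiment does not separate those possibilities, and the conclusion applies to the variants and strain background you tested.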